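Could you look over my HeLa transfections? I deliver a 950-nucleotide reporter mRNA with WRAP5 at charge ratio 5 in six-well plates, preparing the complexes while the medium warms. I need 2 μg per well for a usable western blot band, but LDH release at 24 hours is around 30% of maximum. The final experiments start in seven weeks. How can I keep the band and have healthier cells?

Mix the particles for those experiments this week and refrigerate them. At your dose, same-day complexes can damage membranes, while the same formulation tends to be far gentler after 30–90 days at 4 °C and remains active. The components must be stored together.

1. Calculate peptide in nanomoles as 3 × micrograms of mRNA × charge ratio ÷ charges per peptide. With WRAP5's five charges, you need 6 nmol per well.
2. Pipette the mRNA into the peptide, using equal volumes in 5% glucose. Rest the mixture for 30 minutes, sonicate for five and refrigerate. Save unmixed peptide and frozen mRNA.
3. After a month, use dynamic light scattering to confirm diameters of 50–90 nm and polydispersity no higher than about 0.4.
4. Apply stored and newly mixed particles to one plate without serum, adding serum to 10% after four hours.
5. At 24 hours, measure LDH against untreated and lysed wells, and run both lysates on one blot.

Switch if leakage falls and the band remains adequate. Do make this check, because the size of the benefit is poorly established.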